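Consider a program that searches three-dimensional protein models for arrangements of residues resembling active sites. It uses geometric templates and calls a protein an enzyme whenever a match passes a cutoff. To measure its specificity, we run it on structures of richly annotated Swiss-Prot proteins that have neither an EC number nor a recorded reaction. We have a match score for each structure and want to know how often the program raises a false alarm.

A database record can describe catalysis in its name, family or Gene Ontology terms while its EC and reaction fields stay empty. Selecting on empty fields therefore yields a mixture.

Among N controls, let a fraction c be enzymes. The program flags a fraction s of those and a fraction f of the rest, giving Ncs + N(1 − c)f alarms. Dividing by N gives

observed rate = (1 − c)f + cs.

This exceeds f whenever enzymes are present and s exceeds f. Recall on known enzymes cannot supply s, since overlooked enzymes may be harder to detect.

One equation cannot fix three unknowns, so we must split the mixture independently of match scores. After checking for inhibitors, pseudoenzymes and noncatalytic subunits, grade every control as enzyme (explicit catalytic annotation), likely enzyme (suggestive name or family), nonenzyme (noncatalytic role without catalytic evidence) or uncertain. Compare counts, mean scores and alarm rates across grades. The nonenzyme rate approximates f. Because those cases may be easy, also calculate it with the uncertain controls included.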